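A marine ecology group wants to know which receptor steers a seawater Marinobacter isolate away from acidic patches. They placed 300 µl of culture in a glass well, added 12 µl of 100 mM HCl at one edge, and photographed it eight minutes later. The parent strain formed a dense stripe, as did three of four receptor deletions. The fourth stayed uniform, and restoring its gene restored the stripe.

Start from where the acid goes. Its mixed concentration is stock concentration × added volume / total volume, here 100 × 12 / 312, or 3.8 mM. That can overwhelm a weak buffer, so titrate fresh and spent medium and read the pH at this dose.

A late stripe therefore depends on both steering and behavior in soured medium. A mutant affected only in the second could flee a gradient perfectly well. Restoring the gene repairs either defect, and extra buffer removes both stimuli, so neither control separates them.

It follows that you need a gradient with almost no total dose, observed immediately.

1. Deliver 25–100 mM HCl by microinjection needle at about 0.4 picoliters per minute into 270 µl. One minute adds at most about 0.15 nM overall. Adjust pressure so flow does not push cells.
2. Record at 30 frames per second, from five seconds before insertion to 10–30 seconds after. Expect the parent to clear in roughly ten seconds, and a motile, nonchemotactic control to stay uniform.
3. Subtract background and project 0.2-second blocks. Swimmers leave elongated tracks, so count those and plot 100 × count / mean count before insertion.
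4. Test the strain-by-time interaction by repeated-measures ANOVA, with at least three movies per strain.

Because one receptor can cover for another, film combined deletions too. Normal escape by a single mutant may mean redundancy, while faster escape suggests modulation.

Because blindness to acid should spare other responses, add an attractant absent from the medium to the needle. Sensing cells should gather outside a clear zone, and acid-blind cells should reach the tip.

Finally, dilute the acid to compare thresholds at a fixed radius, such as 60 µm, remembering that cells meet less than the needle holds. Confirm with other acids and concentrated buffers above and below the medium's pH, since attraction to base may need different receptors.

The stripe may prove right in this species. Even abolished escape, however, would not prove direct proton detection.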